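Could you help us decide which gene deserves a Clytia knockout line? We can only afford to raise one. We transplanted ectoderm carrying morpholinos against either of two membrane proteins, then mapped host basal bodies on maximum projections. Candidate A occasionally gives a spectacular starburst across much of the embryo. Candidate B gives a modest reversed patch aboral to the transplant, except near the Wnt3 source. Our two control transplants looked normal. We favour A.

Hold off on A until you have seen those transplants from the side. Incompletely integrated tissue can act as an aboral pole whatever morpholino it carries, and two clean controls cannot exclude an occasional failure.

1. Have a colleague reconstruct the actin surface of uncompressed embryos with basal bodies hidden. They should flag protrusions, rosettes and smooth borders encircled by stretched cells, using ungrafted ectoderm as the baseline.
2. Add matched controls and report the flagged fraction for each treatment, since A might impair healing.
3. Rank the genes using only flush, unflagged transplants. Compare oral, lateral and aboral circular means across embryos. Both causes reverse aboral neighbours, but an artificial pole also turns the flanks.
4. Treat negatives near Wnt3 as uninformative, because the source can mask reversal.
5. Inject each morpholino with tracer into one blastomere at about sixteen cells, and look for the effect in flat tissue.

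B resembles a core polarity knockdown, although that signature is thinly documented. A remains a contender if its starburst survives these checks and is absent from matched controls.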